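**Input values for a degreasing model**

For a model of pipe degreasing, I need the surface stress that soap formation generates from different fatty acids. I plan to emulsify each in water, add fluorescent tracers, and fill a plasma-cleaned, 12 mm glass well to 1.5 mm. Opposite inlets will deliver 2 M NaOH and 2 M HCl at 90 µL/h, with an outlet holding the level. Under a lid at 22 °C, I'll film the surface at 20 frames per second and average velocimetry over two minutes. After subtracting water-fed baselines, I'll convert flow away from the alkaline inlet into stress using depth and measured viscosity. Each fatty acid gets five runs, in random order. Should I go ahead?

Converting velocity into surface stress assumes that the flow is driven at the surface, so any other source of motion matters. Pumping contributes little: 90 µL/h across this well gives roughly a few micrometres per second, which the water-fed baseline captures. The lid limits evaporation and draughts, and heat from neutralisation amounts to only a few milliwatts.

Density is harder to dismiss. The NaOH feed is roughly 8% denser than water and the HCl roughly 3% denser. Both will tend to sink and spread along the floor, drawing liquid back along the surface. The resulting speed scales with the density difference and the cube of depth. Even if dilution leaves only a 1% difference across the well, a rough estimate for a 1.5 mm layer is several hundred micrometres per second. The well also holds only about 170 µL, so its composition changes appreciably within minutes.

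Water feeds produce none of this circulation, so it would survive baseline subtraction and be counted as soap stress. Near the alkaline inlet, it would probably oppose the expected outward flow, although the pattern depends on where the liquids mix. A strong soap-driven flow could dominate, but fatty acid covering the surface may sustain only a small net stress. Buoyancy could therefore distort both the values and their ranking while remaining quite reproducible.

The plan carries a substantial risk of giving misleading model inputs, although the size of the error is uncertain. Two changes are advisable before collecting them. First, match both feeds and the emulsion's aqueous phase in density using a surface-inactive solute, remeasuring viscosity and using that same medium throughout. Second, replace the water-fed baseline with the actual acid and alkali fed into fatty-acid-free medium, since reaction and diffusion can recreate density differences. Convert velocities into stress only where that blank shows little flow compared with the fatty acid runs.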